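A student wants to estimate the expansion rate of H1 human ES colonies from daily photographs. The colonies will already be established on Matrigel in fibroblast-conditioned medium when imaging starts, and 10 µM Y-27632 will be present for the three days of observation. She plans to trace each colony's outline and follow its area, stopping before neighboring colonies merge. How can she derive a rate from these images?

An outline is a useful unit provided that the colony stays together. If its area increases by a constant fraction per unit time, then dA/dt = kA. Integration gives ln A(t) = ln A(0) + kt, so the slope of log area against time is k, and the area doubling time is ln 2/k.

This reasoning would break down if the cells grew scattered, because an outline would then enclose mostly empty surface. H1 cells do grow that way when dissociated and seeded sparsely on untreated polystyrene in conditioned medium with continuous 10 µM Y-27632. Such cultures call for counting individual attached cells.

Her colonies, though, are established on Matrigel. On that surface, 10 µM does not visibly loosen their contacts, and they persist as colonies. Loosening there occurs at 20 µM, twice her dose. Each outline therefore continues to describe one coherent object, and the usual analysis applies.

She should trace the colonies as planned, fit log area against time for each, and report the slopes as area expansion rates.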